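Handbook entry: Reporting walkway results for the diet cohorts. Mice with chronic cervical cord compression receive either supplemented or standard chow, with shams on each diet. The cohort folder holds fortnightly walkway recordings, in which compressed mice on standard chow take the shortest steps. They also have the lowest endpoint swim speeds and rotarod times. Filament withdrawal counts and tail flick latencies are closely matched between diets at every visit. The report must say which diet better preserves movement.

A hasty ranking would mistake soreness for weakness if one diet left mice more sensitive to pain, because guarding also produces short, wide steps. In these cohorts, touch and heat responses match throughout, and both performance tests agree with the walkway. Use gait as the motor outcome in the normal way.

1. Select uninterrupted crossings while blind to diet. Pauses and turns distort step measurements, and blinding keeps the selection fair.
2. Average stride length and stance width for each mouse at each visit. Steps from one animal are not independent observations.
3. Express each value relative to shams on the same chow. Diet could change body size, and therefore stride, without affecting the cord.
4. Compare diets over time with a model that accounts for repeated measurements. Give confidence intervals so that readers can judge the size of the difference.
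5. If that difference holds, report better preserved motor function on supplemented chow. Attach the existing sensory and performance results, since they justify this reading without further testing.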